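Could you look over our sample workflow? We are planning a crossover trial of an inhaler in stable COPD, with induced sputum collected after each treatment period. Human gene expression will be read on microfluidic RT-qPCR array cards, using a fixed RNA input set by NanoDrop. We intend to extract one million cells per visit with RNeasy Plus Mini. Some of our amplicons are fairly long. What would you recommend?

Keep the kit, but add beads at lysis. Otherwise bacterial DNA gets past the eliminator column and the NanoDrop counts it towards your fixed input. Pairing visits won't necessarily cancel this, as bacterial load can change between periods, and human assays on the cards cannot see it.

At every visit, vortex the cells for 5 minutes in the kit's usual volume of lysis buffer with ceramic beads of 0.5 and 1.0 mm mixed together. Centrifuge at 12,000 × g for 1 minute, put the supernatant through the eliminator, and complete the purification. Bacterial DNA then no longer shows on endpoint PCR. The same beads won't achieve that if a site uses TRIzol, Direct-zol or TriPep.

Your long amplicons are a particular reason to avoid repeated DNase. It raises their Ct values, in all likelihood through RNA damage.

Before loading cards, test untranscribed RNA with universal bacterial primers, using a polymerase that is negative without template. Include an extraction blank and a bacterial DNA spike. Bacterial RNA can still affect input, so include human reference genes. Write this one extraction into both treatment periods, with DNase only for persistent bands alongside clean blanks.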